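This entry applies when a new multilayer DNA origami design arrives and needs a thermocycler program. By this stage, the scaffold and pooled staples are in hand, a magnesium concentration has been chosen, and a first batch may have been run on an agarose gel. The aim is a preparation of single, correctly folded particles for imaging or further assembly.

Anneal only where the design folds. Even complex objects can finish in 1–4 hours, and a multi-day ramp appears mainly to add aggregates afterwards.

1. Put the normal folding mixture in a temperature-controlled fluorometer, with excitation and detection both at 350 nm. Scattering rises as the scaffold gains staples.
2. Denature at 65–67 °C, then descend by 1 °C every 30 minutes while recording. Faster cooling makes the window look too low, and melting curves place it too high.
3. Mark the steps with large rises. These form the window, which can lie above 60 °C.
4. Allow 10–30 minutes for steps that level off quickly and about an hour for those that keep climbing, so that folding can finish.
5. Program 15 minutes at 67 °C, those steps, and a rapid drop to 4 °C. A slow tail probably lets finished particles associate.
6. Run a gel and image the leading band, because aggregates also scatter. The supporting evidence is qualitative and covers few designs, so confirm each new one.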